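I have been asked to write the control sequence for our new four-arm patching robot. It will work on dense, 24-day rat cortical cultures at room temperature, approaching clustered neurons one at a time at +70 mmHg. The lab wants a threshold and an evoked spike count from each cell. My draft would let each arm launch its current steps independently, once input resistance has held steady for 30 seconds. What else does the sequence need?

I can't let the arms act independently. A robot delivers the same outflow and indentation as a person, and in these cultures that mechanical stimulus sends a calcium plateau through about a third of the neighboring neurons. Those cells briefly spike at a lower threshold, so arm two's approach can bias arm one's result. My resistance criterion would pass them, since their input resistance looks much the same throughout.

What I need is one clock shared by all four arms. Each arm will approach, indent, vent its pressure, seal with weak suction and reset that clock. The software will drop cells with membrane injury or premature break-in, and it will block measurements during any approach.

Could I just turn the pressure down? That would probably give a smaller plateau, but I can't count on it to protect excitability. Waiting does bring the neighbors back to about baseline, and placing all the pipettes first means I pay for the delay only once.

I'll finish all four seals, then unlock the current steps when the shared clock reads 600 seconds.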